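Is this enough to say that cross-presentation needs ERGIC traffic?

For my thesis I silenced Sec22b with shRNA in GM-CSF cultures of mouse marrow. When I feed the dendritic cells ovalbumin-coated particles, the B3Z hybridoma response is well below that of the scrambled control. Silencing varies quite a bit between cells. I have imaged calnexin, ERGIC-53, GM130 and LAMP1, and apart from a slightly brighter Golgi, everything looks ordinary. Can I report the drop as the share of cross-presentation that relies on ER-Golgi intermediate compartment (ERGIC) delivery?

Not yet, because none of your four stains reports on storage endosomes. That compartment, identified by insulin-regulated aminopeptidase (IRAP) and syntaxin 6, can all but vanish under Sec22b shRNA. Removing IRAP alone makes phagosomes mature faster and cuts cross-presentation, although ER proteins still arrive. Your B3Z drop could therefore overstate the ERGIC share by an unknown amount.

Your patchy silencing makes the main test easy. Label Sec22b alongside IRAP and syntaxin 6, with GM130 and either TAP1 or LAMP1 in parallel panels. Record at least ten confocal planes per stack, avoid saturated pixels, and leave the settings alone between scrambled and silenced samples. Then graph each marker's mean intensity against Sec22b, with one point per cell.

The warning sign is that cells with the least Sec22b also have the least IRAP and syntaxin 6. TAP1 or LAMP1 should be flat, and GM130 may climb as Sec22b falls, which would fit your brighter Golgi. An optional EEA1 stain should change only slightly. If IRAP and syntaxin 6 both stay at control levels, this worry largely goes away.

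Next, account for syntaxin 6 in the trans-Golgi network. Make sum projections, calculate integrated density per area outside and inside the Golgi, and compare that ratio between groups to see whether the protein has moved or declined everywhere.

Should the endosomes be missing, follow a 20-minute ovalbumin bead pulse with a zero or 40-minute chase. Isolate phagosomes and read LAMP1, Rab7 and residual ovalbumin on a cytometer, looking for early maturation and rapid antigen loss. Normal whole-cell LAMP1 cannot answer that question. Read phagosomal calnexin or TAP separately for ER delivery. IRAP-knockout cells are the best comparator, since inhibitors lower presentation without detectably altering maturation.

The evidence here is thin. It involves a single hairpin with reported off-target activity, and IRAP loss is not proven to explain the functional defect. Check that hairpin-resistant Sec22b brings back both the vesicles and the B3Z signal, or confirm with a Sec22b knockout.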